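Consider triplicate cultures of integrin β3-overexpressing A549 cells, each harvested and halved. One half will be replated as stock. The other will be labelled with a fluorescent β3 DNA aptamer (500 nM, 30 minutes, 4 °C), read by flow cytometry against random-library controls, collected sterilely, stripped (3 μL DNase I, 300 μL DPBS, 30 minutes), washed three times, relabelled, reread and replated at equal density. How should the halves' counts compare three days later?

Let's follow the treated half and ask what could still matter three days later. Both halves start at equal density, so cells lost in washes or collection drop out of the comparison. We need a change in survival, attachment or division after replating.

First we have DNase I, which could do harm if it reached nuclear DNA. But it is a protein of about 31 kDa that does not readily cross intact membranes. It digests exposed aptamer and DNA from dead cells, and three washes leave very little behind. If the DPBS lacks calcium and magnesium, stripping may be incomplete, but that would affect the fluorescence readings more than growth.

Next, we notice that the cells are relabelled before plating, so they carry aptamer on an adhesion receptor. Could that hold them back? Binding need not block the ligand site, and A549 cells also attach through β1 integrins and αvβ5. Once in warm medium, the aptamer dissociates, is internalised or is degraded, with no 500 nM reservoir to replace it. With a doubling time of roughly a day, even a two-hour attachment delay costs only about 6% of the final count. Halving the count would take a full day's arrest, which is implausible for such a transient label.

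Finally, we have chilling, time in buffer, spins and two passes through the cytometer. These can injure some cells, but A549 is a robust line that ordinarily tolerates sorting. If roughly 5–10% of the plated cells failed to recover, we would finish 5–10% lower. That proportional gap would not widen as the survivors divided, and it is close to ordinary counting variation.

We should therefore expect similar counts in the two halves, each roughly four to eight times the viable number seeded if space permits. The treated half may lag slightly, but labelling and stripping should cause no substantial growth deficit.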